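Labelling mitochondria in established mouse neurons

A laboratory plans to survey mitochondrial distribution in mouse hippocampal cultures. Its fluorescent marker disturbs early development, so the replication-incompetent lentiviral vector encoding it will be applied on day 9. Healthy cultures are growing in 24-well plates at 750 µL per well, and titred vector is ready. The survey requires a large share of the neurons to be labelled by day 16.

The customary procedure is to pipette vector straight into the medium, omitting Polybrene because it harms neurons. This leaves some transducible cells unlabelled. As neurons mature, they deposit a hyaluronan-rich matrix that appears to obstruct particles of this size. Digesting it during exposure improves coverage.

1. On the day of use, dissolve bovine testicular hyaluronidase in complete medium at 90 U/mL. The mass in milligrams is the units required divided by the lot's activity in U/mg.
2. Reduce the conditioned medium in each well to 500 µL minus the vector volume.
3. Add 250 µL of warmed enzyme, giving a final 30 U/mL, followed by the vector. Rock gently. Neither preincubation nor washing is required.
4. Leave the mixture for at least 48 hours, then return to replacing one-third of the medium twice weekly.
5. Measure death in spare wells with propidium iodide and Hoechst three and seven days after treatment.
6. At seven days, divide the number of cells positive for both marker and NeuN by the number positive for NeuN. Counting all nuclei would include glia.

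Dose matters most. Expect 10–30 U/mL to add roughly ten to twenty percentage points of coverage without detectable extra death, with the upper dose giving more. Do not escalate, because 100 U/mL can injure young cultures and 300 U/mL kills most cells.

These expectations rest on sparse evidence from rat cortical cultures treated at 5–12 days, and the benefit declines with age. For mouse or older neurons, check coverage and survival in sister wells at 0, 10 and 30 U/mL.

Hyaluronan affects neurites and synapses, and preservation of fine morphology is untested. Compare mitochondrial distribution with and without enzyme, lowering or dropping it if the readout changes. Treat every experimental group identically, and avoid digestion when perineuronal nets must remain intact.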